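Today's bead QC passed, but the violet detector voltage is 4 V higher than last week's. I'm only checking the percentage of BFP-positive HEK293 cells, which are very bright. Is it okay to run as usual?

Yes, run as usual. A 4 V change with a passing bead QC is ordinary variation and won't meaningfully affect the percentage of very bright BFP-positive cells.

Use your normal settings, set the gate on BFP-negative HEK293 cells, and check that the positives are on scale in the first tube.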